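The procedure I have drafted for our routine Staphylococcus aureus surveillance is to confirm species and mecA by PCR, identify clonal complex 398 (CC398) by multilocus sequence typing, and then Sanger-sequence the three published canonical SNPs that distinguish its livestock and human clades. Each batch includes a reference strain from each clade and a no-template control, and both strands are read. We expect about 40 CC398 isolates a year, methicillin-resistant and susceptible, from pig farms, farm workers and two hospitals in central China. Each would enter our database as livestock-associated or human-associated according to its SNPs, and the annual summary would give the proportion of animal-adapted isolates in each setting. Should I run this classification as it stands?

The laboratory procedure leaves little room for technical error. Species confirmation and sequence typing establish that the SNPs are being read in CC398, while the reference strains, no-template control and reads from both strands address miscalls and contamination. Forty isolates divided among settings will give imprecise proportions, but reporting counts makes that apparent.

The harder question is whether a correct SNP call supports the description "animal-adapted". These SNPs mark descent from a branch of the CC398 tree. Host adaptation depends substantially on mobile elements, which can be gained or lost while the SNPs stay unchanged. The livestock clade is typically associated with loss of the prophage carrying the human immune evasion gene scn and with acquisition of tet(M). However, livestock-clade strains can regain that prophage, and strains outside the clade can enter pigs, lose it and acquire resistance independently.

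That distinction would matter little if local pig isolates were known to belong to the established livestock clade. Nothing stated shows this for central China, and the collection includes susceptible isolates and the very settings where host switches occur. A locally pig-adapted lineage could therefore be correctly called as human clade and then wrongly counted as human-adapted. The farm summary would understate animal adaptation and might suggest repeated introduction by workers, while the same lineage in a hospital would conceal a possible farm link.

Neither reference strain would expose this problem, since both would type perfectly. Nor would mecA, because methicillin resistance occurs in both clades. The error would be systematic and would persist as the database grew. Two further PCR targets on about forty existing extracts would reveal disagreement between ancestry and host-associated markers at little cost, although even agreement would not prove adaptation.

I would therefore revise the classification before running it. Keep the SNP assay, but record and summarise its result as clade membership rather than animal adaptation. Add scn and tet(M) PCR for every CC398 isolate, leaving host association unresolved wherever those markers conflict with the clade.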